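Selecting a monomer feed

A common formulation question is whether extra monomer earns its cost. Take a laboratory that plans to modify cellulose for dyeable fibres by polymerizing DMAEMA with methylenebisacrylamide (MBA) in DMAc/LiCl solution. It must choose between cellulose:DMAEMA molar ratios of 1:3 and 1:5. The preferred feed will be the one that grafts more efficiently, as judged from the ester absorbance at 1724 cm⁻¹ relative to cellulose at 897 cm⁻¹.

Both feeds generate discrete PDMAEMA microgel particles, which are the main source of ester absorbance in directly precipitated, water-washed product. Removing them cuts the ratio to around a tenth or a twentieth. A comparison of crude precipitates therefore chiefly compares their particle content.

Treat each reaction mixture before it contacts water. Dilute 2 mL to 10 mL with DMAc/LiCl, centrifuge at 1,448 × g for 10 minutes, and clarify the supernatant through a 10–16 µm sinter. Precipitate the filtrate in water, wash and dry the product, and obtain its spectrum.

The residual band is compatible with grafting but does not establish it. For each feed, estimate the contribution of unattached material by processing a matching blend of cellulose solution and independently polymerized DMAEMA/MBA. Convert sample and blank ratios to polymer contents with blends of known composition.

Subtract the blank, and divide the polymer retained per gram of cellulose by the monomer supplied per gram of cellulose. The laboratory should adopt 1:5 if it clearly wins on this measure, and otherwise use the cheaper 1:3 feed.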